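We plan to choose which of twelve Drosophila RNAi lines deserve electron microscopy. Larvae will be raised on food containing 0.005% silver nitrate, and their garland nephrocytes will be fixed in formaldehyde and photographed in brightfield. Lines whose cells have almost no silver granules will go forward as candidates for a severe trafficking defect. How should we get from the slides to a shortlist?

Work back from what puts a granule in a photograph. A nephrocyte must take up silver and store it in lysosomes, and the deposit must then be visible. The shortlist concerns the first two events, but the camera depends on all three. In these fixed cells, inclusions can be merely yellowish, so an untreated, healthy line could look misleadingly pale.

Brief UV appears to brown the inclusions. After ten seconds, wild-type cells have clear brown granules, while severely defective vps8 mutant cells have almost none. It follows that lines should be compared after equal illumination.

Locate cells in brightfield, so that searching adds no uneven dose. Expose each sample for 10 seconds to a 100 W mercury lamp through the DAPI filter, keeping the optics constant, and photograph in brightfield with fixed camera settings. Treat empty-looking cells and silver-free controls identically. Attribute the brown granules to silver only if those controls develop none.

Darkness is unproven as a measure of silver content, so skip ranking by shade. Shortlist the lines that remain nearly empty beside clearly granular normal cells.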